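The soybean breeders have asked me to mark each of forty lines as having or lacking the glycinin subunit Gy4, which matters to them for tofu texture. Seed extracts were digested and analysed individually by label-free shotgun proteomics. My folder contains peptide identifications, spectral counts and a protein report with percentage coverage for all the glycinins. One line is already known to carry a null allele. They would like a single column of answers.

My first impulse is to accept two unique peptides as proof, but glycinins resemble one another, and a line making no Gy4 might still be assigned several. The false discovery filter does not prevent that. Reserving absence for lines with no peptides could fail just as badly. I will look at the known null first to see our background.

What I mainly need is to know whether signal runs strongly along all the sequence I can distinguish.

1. I will retain peptides matching Gy4 alone and place them on the mature chains, checking that enough exist to span them.
2. Every residue they cover in at least one line counts as scorable. A line's coverage is 100 × its exclusively covered residues / scorable residues. The exported percentages probably include shared peptides, so I will ignore them.
3. I will pick non-overlapping exclusive peptides from end to end, compare each across lines and take each line's mean count.
4. I will plot coverage against that mean and draw boundaries in whatever gap appears. Background might cover nearly half the region, so moderate coverage should not impress me.
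5. Lines with almost full coverage and consistently high counts get marked present. Lines with scattered traces get marked absent, meaning no convincing intact protein. The rest stay unresolved, including strong but partial signal, which might reflect a truncation or divergent allele.
6. I will repeat the calculation for Gy1. If it drops along with Gy4, I should suspect the run.

Without clear positives and two groups, the breeders get abundances. Had these been mixed tandem mass tag batches, even nulls could appear almost completely covered, and I would compare intensities with a null in the same batch.

This scoring has been checked on very few proteins, so I will have representative lines sequenced before anyone discards seed.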